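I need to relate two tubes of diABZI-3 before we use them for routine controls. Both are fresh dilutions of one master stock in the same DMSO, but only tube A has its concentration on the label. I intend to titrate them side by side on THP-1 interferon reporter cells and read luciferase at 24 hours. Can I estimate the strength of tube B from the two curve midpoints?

Put complete dilution series from both tubes on the same plate, since your estimate depends on measuring the horizontal distance between their curves accurately. Match the final DMSO across wells, cover the bottom and top plateaus, and express dose as volume of original stock per well.

Readout time becomes a concern when you compare different agonists, whose EC50s may drift by unequal amounts while luciferase builds up. Your tubes hold the same molecule in the same solvent. Its EC50 does fall steeply between 8 and 24 hours, but wells with equal actual concentrations follow the same course whichever tube supplied them. The shift cancels when you divide.

Check that the curves are parallel, then fit them with a shared slope and shared plateaus. The concentration of B equals the concentration of A multiplied by (half-maximal volume of A / half-maximal volume of B). Repeat with independently prepared dilutions to put an interval on the estimate. Go ahead with the 24-hour reading alone, and label tube B from that calculation.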